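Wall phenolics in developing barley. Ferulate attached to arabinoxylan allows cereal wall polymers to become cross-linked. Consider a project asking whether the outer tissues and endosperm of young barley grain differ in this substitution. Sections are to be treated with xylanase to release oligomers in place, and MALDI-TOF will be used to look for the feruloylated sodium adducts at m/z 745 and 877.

The choice of enzymes can determine whether these ions are seen at all. In young grain of one or more wheat cultivars, weak peaks assigned to them by mass are visible after digestion with xylanase and acetylxylan esterase together. After xylanase alone they cannot be distinguished. That digest contains prominent series of acetylated oligomers, 42 Da apart, and the members at 743 and 875 contribute M+2 isotope peaks at 745 and 877. An analyst may thus overlook ferulate or record an isotope in its place. Whether barley behaves in this way must be determined on the material itself.

The test uses pairs of adjacent sections, 60 µm thick. Spray the first with desalted GH11 endoxylanase at 4.6 U/mL, delivering 0.3 µL/mm². Treat the second identically, but include desalted CE6 acetylxylan esterase from Orpinomyces. After 3 h at 40 °C in moisture-saturated air, apply matrix and obtain an average spectrum of each. The working esterase dose is found by increasing it until the acetylated series are abolished.

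Survival of 745 and 877 above noise supports using that dose. Their disappearance means that they cannot be claimed as ferulate, and calls for a trial on mature grain to see whether the esterase is removing ferulate too.

It is tempting to assume that the enzyme only unmasks existing ions, so that a better spectrometer could replace it. It might instead form them from acetylated precursors or help xylanase release them. The two digests must therefore be compared before it is omitted.

In wheat, the peaks reach less than about one part in a hundred of the nonferuloylated signal, so images should be attempted only after detection in single pixels is confirmed. For the barley project, use both enzymes wherever acetylated series appear, compare the tissues by regional averages, and reserve a xylanase-only section for the acetylation pattern that the esterase erases.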